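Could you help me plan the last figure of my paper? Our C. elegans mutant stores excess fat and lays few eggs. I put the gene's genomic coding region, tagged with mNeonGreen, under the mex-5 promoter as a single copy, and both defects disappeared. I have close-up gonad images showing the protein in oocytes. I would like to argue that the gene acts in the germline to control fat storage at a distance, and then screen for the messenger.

Hold the screen until you know where the rescuing protein is made. Rescue shows that it works, but gonad close-ups cannot show that it is absent elsewhere. Your construct retains native introns, and germline-promoter transgenes like it can also be expressed in the intestine, possibly because introns bind GATA factors. The mechanism is unproven and nobody can give you reliable odds. However, the intestine is the main fat store, so expression there could explain your rescue without any messenger.

First, map all the native DNA in the insert.

Second, search both strands of its introns for tissue-factor sites, particularly GATA sites. Chance supplies roughly 2Lp hits, with L the summed intron length and p the probability of a match at one position for that base composition. Use hits to choose tissues to inspect, and put the intestine on your list beside the oocytes.

Third, photograph entire worms at both short and long exposures, alongside untagged worms of the same age under the same settings. Subtract the controls' mean gut intensity, which accounts for granule autofluorescence. Believe the remainder if it stands out from control variation, belongs to the mNeonGreen channel and appears in independent insertions.

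Fourth, if you find signal, probe for transgene RNA in the gut, since protein alone could have been imported. Compare a version with mutated sites or synthetic introns at the same locus. If that still glows, investigate the promoter, untranslated regions and insertion site.

Fifth, and most important for your claim, obtain a line without the extra expression and repeat the rescue. A cDNA with synthetic introns is a sensible candidate, provided imaging confirms a negative gut and comparable oocyte levels.

If fat still returns to normal, germline action is supported and the screen is justified. If only egg laying recovers, test intestinal action, and examine the endogenous product before claiming that the gene is normally expressed there.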